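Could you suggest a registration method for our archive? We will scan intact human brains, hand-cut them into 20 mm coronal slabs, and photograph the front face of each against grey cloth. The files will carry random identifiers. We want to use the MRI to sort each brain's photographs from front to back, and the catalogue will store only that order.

The standard method gives each photograph one smooth surface in the scan. Whenever a shape is imposed like that, its errors leak into the fitted values. Here the hemispheres probably shift past one another during cutting, so a shared surface can settle at a compromise depth and misalign midline tissue.

That may well happen in your brains. However, depth displacements run to roughly 6.5 mm, and your faces are 20 mm apart. Even two neighbours displaced that far toward each other would keep their order.

Use one ordinary bilateral fit per photograph, with a rigid search followed by affine refinement. Then sort the files by the front-to-back coordinate of each fitted centre.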